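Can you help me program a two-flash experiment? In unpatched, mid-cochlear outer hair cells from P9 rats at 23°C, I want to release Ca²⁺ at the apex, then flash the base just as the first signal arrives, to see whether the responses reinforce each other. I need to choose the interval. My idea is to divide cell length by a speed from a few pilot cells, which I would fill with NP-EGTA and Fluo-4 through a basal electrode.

Pilot speeds like those come from cytosol that is exchanging solutes with a pipette. In these hair cells, whole-cell loading gives apex-to-base spread about three times slower than intact AM loading, so your second flash would come late.

Run the pilot in intact cells instead. Load NP-EGTA AM and Fluo-4 AM exactly as for the main experiment, and deliver the apical flash alone at its intended strength. Plot ΔF/F₀ against axial position and time, read off the delay to basal arrival, and program that delay as your interval.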